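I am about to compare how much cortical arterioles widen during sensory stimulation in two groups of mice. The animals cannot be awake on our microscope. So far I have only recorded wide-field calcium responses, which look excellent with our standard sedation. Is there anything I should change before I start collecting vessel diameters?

Diameter traces arise when neurons signal and vascular smooth muscle relaxes, and a sedative can block the second step alone. Chlorprothixene can nearly eliminate dilation while leaving wide-field calcium looking normal, which hides group differences. If your protocol includes it, remove it entirely. Maintain every mouse on about 1% isoflurane, which preserves or enhances dilation, and allow for a later peak. Blunting is reported above roughly 1.5%. Evidence is limited and labs disagree, so first verify that your controls dilate well beyond their fluctuations in stimulus-free trials.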